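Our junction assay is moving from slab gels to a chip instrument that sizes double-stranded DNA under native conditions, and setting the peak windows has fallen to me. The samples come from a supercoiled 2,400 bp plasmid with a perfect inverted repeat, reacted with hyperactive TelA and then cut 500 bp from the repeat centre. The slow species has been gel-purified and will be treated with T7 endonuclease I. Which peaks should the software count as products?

My main windows belong at the arm lengths, a = 500 bp and b = 1,900 bp. This nuclease mostly reduces such junctions to individual arms, apparently cutting all four strands even in a brief digest. Changing the detector will not change what is in the tube. Windows based only on the usual two-strand model would miss most of the product.

I will add secondary windows at a + b, 2a and 2b, which are 2,400, 1,000 and 3,800 bp. The two arms should be equimolar, so I expect the smaller to carry about a quarter of the mass of the larger.

Each chip also gets undigested junction, to reveal arms left by ordinary telomere resolution, and digested unreacted linear plasmid, to reveal cutting at the site itself. If those are clean, new arm peaks support a junction.

I will keep all five windows for variants with asymmetric centres, which can also give mainly single arms. Since this expectation rests on qualitative gels from one system, I will check my first samples on a gel too.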